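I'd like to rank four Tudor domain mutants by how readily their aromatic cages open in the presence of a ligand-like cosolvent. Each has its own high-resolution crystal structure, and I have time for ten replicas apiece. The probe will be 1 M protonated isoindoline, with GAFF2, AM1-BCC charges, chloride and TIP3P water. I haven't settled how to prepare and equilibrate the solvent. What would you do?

Unreliable mutant models would be the usual worry, but your crystal structures dispose of that. I'd look instead at the assumption that a very concentrated solute remains a collection of separate molecules. Material that gathers into clusters can stop contributing to a measurement, and the shortfall gets blamed on something else. In NMR, a folded protein that clumps loses the signals from its rigid core, so it can be mistaken for an unfolded one.

In your boxes, the material at risk is the probe, and the blame would fall on the cages. With fewer free probes than you intended, openings may be undersampled, and a mutant could be ranked as rigid merely because it had few visitors.

You might expect cations to keep their distance, but protonated isoindoline π-stacks with these parameters, enough to spoil mixing. Screening by counterions probably contributes. Start with one uncorrected pilot, and calculate cluster sizes and the radial distribution of ring centres. Lasting stacks with a strong peak at 3.5–6 Å call for an uncharged dummy atom at the centre of each aromatic ring. Set the dummy–dummy Lennard-Jones terms to Rmin = 12 Å and ε = 0.0001 kcal/mol, and zero all its cross terms, or it will also repel the cage. Check that the peak has vanished, then use that same probe for all four mutants and discard each run's mixing period.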